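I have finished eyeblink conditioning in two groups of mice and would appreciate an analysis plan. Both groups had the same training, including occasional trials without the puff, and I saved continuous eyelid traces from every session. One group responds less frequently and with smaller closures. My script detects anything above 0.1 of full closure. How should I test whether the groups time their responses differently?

Put each trial's amplitude into your main timing model. Your detector picks up small random eyelid movements along with learned ones, and they account for more of the detections in the weaker group. A plain latency comparison can therefore turn poor learning into apparently poor onset and peak timing. With a random fraction f, the mean moves by f × (random mean − true mean), which can amount to tens of milliseconds for an early onset.

Work through the analysis in this order.

1. Select puff-free trials with a steady baseline and closure above 0.1. Extract onset, peak time and peak amplitude. Search past the expected puff, bearing in mind that extra time admits extra random events.

2. Plot amplitude against latency by group. Look for large blinks peaking near the expected puff and small events spread throughout. Use the first session as a reference with little preferred timing, and estimate false detections by running your script on stimulus-free stretches.

3. Fit onset and peak separately:

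   `latency ~ group + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`

   Avoid centering amplitude within mouse or group, which would leave the size difference between groups uncorrected. Use a spline if the plot curves. If the groups barely overlap in amplitude, the adjustment cannot be trusted.

4. Refit once without amplitude, since adjustment may hide a real effect on both size and timing. Refit again with a cutoff above the small scattered events, chosen with group labels hidden. A difference surviving among large blinks of comparable size supports a timing deficit. One removed by adjustment or the higher cutoff may come from weak learning.

5. Compare each mouse's latency standard deviation divided by its mean at both cutoffs, because correcting means leaves the excess scatter untouched.

6. Report frequency, amplitude and adjusted timing separately with confidence intervals, and include the unadjusted estimate. An undetectable difference does not establish equal timing.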